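When two traits feed one number, a sample rich in the unwanted trait looks rich in the wanted one. I've just read two examples.

One concerns judging DNA delivery by the share of cells that fluoresce. A brighter reporter protein yields more positives, probably by lifting weak expressers above background, and its vector gets undeserved credit. The fix is to use the same reporter throughout.

The other concerns mapping height with a pipette held just off a surface. Charge alters the clearance, so a nearly neutral membrane on a highly charged base looks thicker than it is. Comparing identically charged surfaces removes the error.

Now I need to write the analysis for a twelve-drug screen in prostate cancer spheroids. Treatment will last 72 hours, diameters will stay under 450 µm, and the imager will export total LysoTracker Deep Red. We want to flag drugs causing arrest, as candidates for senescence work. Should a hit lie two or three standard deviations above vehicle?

Where those methods have brightness and charge, mine has living volume. Vehicle wells will be rich in it and arrested wells poor, so either threshold would discard the drugs I want. Matching starting sizes won't rescue me, because the difference arises during treatment.

The particular fact I need is that Deep Red accumulates in viable outer layers. Its total drops with dose, much like ATP, and the small gain in mean intensity on arrest doesn't reverse that. My script must flag decreases. I'll request a caspase-3/7 probe, final ATP and pretreatment ATP from spare wells, then provisionally call arrest where the total falls but mean intensity holds, caspase stays low and ATP remains at or above its starting level.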